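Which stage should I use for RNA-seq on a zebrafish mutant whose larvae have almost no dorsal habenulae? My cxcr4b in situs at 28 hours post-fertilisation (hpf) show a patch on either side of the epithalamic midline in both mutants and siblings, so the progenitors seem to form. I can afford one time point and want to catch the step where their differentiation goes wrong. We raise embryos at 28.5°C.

Repeat the cxcr4b stain at about 36 hpf before paying for sequencing. Your patches are probably pineal projection neurons, which can persist without any habenular progenitors. At 28 hpf, even wild-type habenulae show at most a few positive cells on the left.

Outline the pineal in counterstained confocal sections, score each habenula separately, and check that essentially all siblings are positive. Confirm with brn3a at 48 hpf. If both markers are missing, sequence around progenitor formation, by 36 hpf. If only brn3a is reduced, target later differentiation.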